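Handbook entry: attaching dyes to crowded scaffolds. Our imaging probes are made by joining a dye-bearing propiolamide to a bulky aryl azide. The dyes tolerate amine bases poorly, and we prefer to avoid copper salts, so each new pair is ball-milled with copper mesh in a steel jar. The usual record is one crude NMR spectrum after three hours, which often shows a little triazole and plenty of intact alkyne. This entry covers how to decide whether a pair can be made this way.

Add one equivalent of sodium ascorbate and allow 6–8 h before deciding. A short run on mesh alone can understate the attainable yield severalfold.

1. Check the azide's thermal and impact stability, since milling supplies heat and shock. Remove residual sodium azide, which forms explosive products with copper or dichloromethane.
2. Clean the mesh with 1 M HCl, water and acetone. Dry it and cut it into 5 mm squares.
3. Put 0.025 mmol alkyne, 1.5 equiv azide and mesh at eight times the alkyne's mass in a 1.5 mL steel jar with five 3 mm balls. Starting small limits the hazard.
4. **Add 1.0 equiv sodium ascorbate.** A reductant looks pointless when the metal must be oxidized to reach Cu(I), yet it can roughly triple the early yield. It may release Cu(I) from surface oxides and keep it reduced, although this is unproven. Prepare a control jar without it.
5. Add dichloromethane as a grinding liquid, about 0.23 µL per milligram of solids including mesh. Neat milling needs its own test.
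6. **Mill at 30 Hz and measure conversion at 3, 6 and 8 h** by NMR against an internal standard. Continue while it rises, because more than half the product may form after the third hour.
7. Inspect the mesh. Etching is a qualitative sign of activation, whereas fragmentation alone is not.
8. Rinse out with dichloromethane, wash with 1 M HCl, water and brine to remove salts, and chromatograph.

Compare copper sources only at equal times, so that a longer run is not mistaken for a faster catalyst. Scale up gradually in a larger, shielded jar, repeating the time course.

Support for this recipe is narrow and the copper loading is unoptimized, so let your control decide for each dye. Less crowded partners or copper vessels may need neither the additive nor the extra hours.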